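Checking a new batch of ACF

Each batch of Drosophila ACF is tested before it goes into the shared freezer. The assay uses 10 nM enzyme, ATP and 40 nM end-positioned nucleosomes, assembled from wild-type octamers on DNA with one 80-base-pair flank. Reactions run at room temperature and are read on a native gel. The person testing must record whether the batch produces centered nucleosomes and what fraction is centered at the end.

Use the ordinary two-hour assay. Multi-day sampling with an excess-enzyme comparison is needed when limiting ACF acts on a nucleosome with one defective acidic patch and its intact patch toward the flank, because that particle passes slowly through the center. These octamers have two normal patches, so the center is their expected destination.

1. Set up the new batch beside a trusted batch, using the same nucleosome stock, so that differences reflect the enzyme.
2. Include a tube lacking ATP, which confirms that any shift requires motor activity.
3. Remove aliquots at 0, 1, 4, 16, 60 and 120 minutes to cover both the rise and the plateau. Quench each with EDTA and competitor DNA so that sliding stops before loading.
4. Run them beside a centered standard, since central particles migrate more slowly than the starting material.
5. Calculate the centered share of each lane, which corrects for uneven loading.
6. Enter the plateau value as the endpoint. Release the batch if its rate and extent are comparable to the reference.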